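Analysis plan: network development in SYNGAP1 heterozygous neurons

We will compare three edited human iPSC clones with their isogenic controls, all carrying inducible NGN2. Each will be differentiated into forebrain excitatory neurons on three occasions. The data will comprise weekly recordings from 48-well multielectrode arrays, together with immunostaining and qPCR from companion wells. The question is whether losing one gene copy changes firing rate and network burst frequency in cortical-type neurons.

Only cultures kept out of both Neurobasal Plus and B27 Plus for seven days after replating will enter the analysis. Immediate exposure posteriorizes NGN2 neurons, including patterned ones, with strong induction of HOXA1 and reduced TBR1 mRNA. Because firing persists, an inclusion rule based on active electrodes alone would admit cultures of the wrong regional character. The delay largely prevents this change and is compatible with active networks.

Eligible cultures will be produced and analyzed as follows.

1. All clones will receive LDN193189 (500 nM), PD0325901 (1 µM) and IWP2 (1 µM) for six days. XAV939 will not be substituted for IWP2, as it blocks neural crest incompletely.

2. Two days of doxycycline (2 µg/mL) will follow. The stages will stay sequential because the inhibitors are not known to work equally well during induction.

3. On day zero, 30,000 cells will be spotted into each PEI-coated well in standard Neurobasal with retinoid-free B27, doxycycline (2 µg/mL), Y-27632 (10 µM) and RO4929097 (500 nM).

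4. On day two, 70% of the volume will be exchanged for the same formulation.

5. On day five, a one-hour treatment with mitomycin C (1 µg/mL) will be followed by a complete change into standard Neurobasal with retinoid-free B27 and RO4929097 (100 nM).

6. On day seven, both genotypes will move to Plus, and the date will be logged for every plate.

7. On day 14, companion wells will be stained for FOXG1 and TBR1, each expected in roughly 80% of control neurons. HOXA1, TBR1 and FOXG1 transcript levels will be reported by clone.

8. Firing rate and burst frequency will be averaged across wells for each clone, differentiation and week. We will estimate the genotype difference from plates whose logs confirm the day-seven switch, using a mixed model that accounts for clone, batch and repeated recording.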